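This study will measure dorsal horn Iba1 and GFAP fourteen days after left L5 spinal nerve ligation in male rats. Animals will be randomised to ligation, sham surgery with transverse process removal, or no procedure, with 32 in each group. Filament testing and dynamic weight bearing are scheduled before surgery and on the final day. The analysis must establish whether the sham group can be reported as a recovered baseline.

Recovery will be judged on response intensity above threshold, because normal thresholds and weight bearing can conceal hyperalgesia in two-week shams. Published findings conflict, so we will test for it here.

Each hind paw will receive five applications of each ascending filament from 0.008 to 100 g. Responses will be rated 0 (none), 1 (contraction), 2 (withdrawal), 3 (body moved away) or 4 (licking or biting). Threshold is the interpolated force giving a mean of 1.2.

The outcome is the day-14 minus baseline area under max(mean rating − 1.2, 0), with both areas running from the paw's baseline threshold to 100 g on one force scale. Changes will be floored at zero for Kruskal-Wallis and Dunn's tests, and also reported signed. Ligated paws should score high, with no excess in right paws.

Shams will count as recovered only if the confidence interval for their left-paw difference from unoperated rats lies below a margin set from unoperated test-retest variability. Otherwise they will be reported as surgical controls. Tissue will be taken from all groups. Spontaneous and wound pain are not assessed.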